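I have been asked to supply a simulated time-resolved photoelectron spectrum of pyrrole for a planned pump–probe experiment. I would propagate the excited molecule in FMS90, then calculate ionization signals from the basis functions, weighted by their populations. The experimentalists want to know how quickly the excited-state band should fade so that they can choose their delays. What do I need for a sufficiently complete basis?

My band will inherit any error in population transfer, so I won't raise omax in search of completeness. A child needs parent overlap above omax, then overlap with existing functions below omax after back-propagation. Relaxing either test tightens the other. Both 0.9 and 0.1 slow transfer in a two-dimensional butatriene cation model. That isn't established for full-dimensional molecules, but avoiding extremes is cheap. I'll start at 0.6, stay within about 0.4–0.6, keep poptospawn at 0.01 or below, and lower csthresh until the populations settle before calculating any spectra.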